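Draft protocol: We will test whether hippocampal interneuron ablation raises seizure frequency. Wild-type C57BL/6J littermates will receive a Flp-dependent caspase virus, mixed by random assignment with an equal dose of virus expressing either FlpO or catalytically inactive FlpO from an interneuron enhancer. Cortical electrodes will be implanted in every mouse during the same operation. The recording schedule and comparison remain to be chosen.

Comments: Surgical injury is the obvious concern, but both groups undergo the same operation.

Comparing recombinase-positive with recombinase-negative animals can mislead when an engineered stock has effects of its own, much as a stray transfer RNA gene on a standard yeast plasmid reportedly undermines protein cross-linking experiments. Vgat-FlpO knock-in mice can seize after surgery without ablation, so comparing them with noncarriers can overstate what cell loss does.

That error requires an inherited difference between the groups. Here FlpO arrives by virus in randomized wild-type mice, so there is no driver allele, and any colony susceptibility is shared. The ordinary injection-then-recording design answers the question.

1. Inject and implant as drafted.
2. Record continuous video-EEG through cell loss and for four weeks afterward.
3. Confirm ablation histologically.
4. Compare weekly seizure frequency directly between the two groups.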